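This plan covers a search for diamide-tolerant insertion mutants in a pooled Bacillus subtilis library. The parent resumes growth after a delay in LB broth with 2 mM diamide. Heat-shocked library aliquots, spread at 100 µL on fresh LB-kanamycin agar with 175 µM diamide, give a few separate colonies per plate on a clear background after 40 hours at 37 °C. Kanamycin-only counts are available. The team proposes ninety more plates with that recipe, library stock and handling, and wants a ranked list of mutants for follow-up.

**Basis for the dose.** A diamide concentration needs recalibrating when it is carried from broth to agar, where it can be about tenfold too high. Liquid cultures probably clear the compound collectively, which scattered cells cannot do. Here, 175 µM already gives clean colonies on the intended agar with the intended library, pretreatment and inoculum. The screen will proceed at that concentration as proposed.

**Procedure and analysis.**

1. We will pour ninety fresh plates and protect them from light and unnecessary heat. Each will receive 100 µL of heat-shocked library at the established density and be incubated at 37 °C.
2. Cells screened will be reported as kanamycin-resistant CFU/mL × 0.1 mL × 90. Because some cells are siblings, this is a ceiling on the number of independent insertions examined. The expected candidate count is ninety times the existing mean per plate.
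3. Colonies will be moved to kanamycin plates without diamide at 16, 24 and 40 hours. Collection will then end, as longer incubation raises the risk of spontaneous mutants.
4. Every candidate will be assayed in liquid, since most selected colonies can be expected to behave like the parent. Wells will contain 200 µL of LB with 2 mM diamide and 10 µL of overnight culture at a consistent density. Each microplate will carry at least three parental wells.
5. The outcome will be time to OD600 0.5 within 30 hours. Wells that never reach it will be recorded as exceeding 30 hours.
6. Candidates will be shortlisted if their time is below the parental mean minus one parental standard deviation. They will be ordered by the ratio of mutant to parental time, lowest first.
7. Shortlisted insertions will be mapped, and clean deletions will be tested at several concentrations, because some effects will disappear and rankings may change.

**Scope.** The list will describe diamide tolerance under these conditions. It will not establish resistance to other oxidants or improved production.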